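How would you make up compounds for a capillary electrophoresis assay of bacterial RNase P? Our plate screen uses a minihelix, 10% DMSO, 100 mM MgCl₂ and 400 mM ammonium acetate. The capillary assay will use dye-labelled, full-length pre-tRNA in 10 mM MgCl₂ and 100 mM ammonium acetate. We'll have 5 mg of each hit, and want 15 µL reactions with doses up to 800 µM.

Best answer: Start with how much liquid accompanies your top dose. A vehicle present in huge molar excess can change a process through interactions you would normally ignore. Chromatographers meet this when concentrated loading salt makes sugar-free acidic proteins cling to a column meant for sugar-bearing ones, possibly by masking charges.

If you followed the screen and made 10 mM DMSO stocks, you'd be adding 8% solvent. I suspect your product peaks would shrink, perhaps too far to give usable curves.

The reason for expecting that direction is that RNase P can handle 30% DMSO on a minihelix in high magnesium and salt, but only about 2% on a pre-tRNA mimic in your buffer. Full-length pre-tRNA needs its own check. Leave the powders dry while you measure initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO. If the ceiling is 2%, you'll need 40 mM stocks. Alternatively, try PEG 200, which can support curves with the mimic at 10%. Confirm that the compounds dissolve, and repeat the titration with PEG.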